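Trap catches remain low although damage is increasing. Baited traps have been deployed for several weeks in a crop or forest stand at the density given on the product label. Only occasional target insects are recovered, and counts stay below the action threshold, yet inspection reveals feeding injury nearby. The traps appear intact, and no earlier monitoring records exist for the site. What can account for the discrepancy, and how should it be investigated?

Most likely the traps are underreporting, or the damaging stage is not the one they catch. Low counts alone do not justify withholding treatment. Check these causes in order:

1. The timing is wrong. Larvae may be feeding after a missed flight. Check their age against degree-days, and trap earlier next generation.
2. Another species is responsible. Identify insects from fresh injury and match the lure to them.
3. Lures or placement are poor. Compare old and fresh lures from another lot, at the recommended height, here and at a known infested site.
4. Mated females are immigrating, or mating disruption is suppressing catches. Check for edge damage and nearby dispensers, and try food or host-odour baits.
5. The blend does not suit this population, since some species' pheromones vary geographically. Compare it with other regional formulations or a blend matching what local insects emit.

Start by opening 20 to 30 freshly damaged shoots, fruits or bark patches. Meanwhile, base treatment on weekly larval and damage counts.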